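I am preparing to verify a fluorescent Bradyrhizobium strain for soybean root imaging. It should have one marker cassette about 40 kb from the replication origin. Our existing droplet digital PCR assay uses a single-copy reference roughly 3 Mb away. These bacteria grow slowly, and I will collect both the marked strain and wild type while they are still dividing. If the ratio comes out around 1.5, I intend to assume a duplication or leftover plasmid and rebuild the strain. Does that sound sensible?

Check the reference before you rebuild. In Treponema pallidum SS14, which takes over a day to double, droplet digital PCR reads a single copy near the origin about one-third to two-thirds too high against the distant gene tp0574. The favored, unproven explanation is that chromosomes caught partway through replication carry extra copies of that region. That result does not establish what Bradyrhizobium does, but the same effect would make you throw away a good strain. Do not count on slow growth for protection, or apply the SS14 figure as a correction.

1. Design an assay for a single-copy gene beside the cassette. About 10 kb is a reasonable guide. The target must be absent from the whole vector, homology arms included, so that retained plasmid cannot raise its count.
2. Digest the DNA with an enzyme that separates tandem cassettes without cutting any amplified target. Linked copies would otherwise share a droplet and count as one.
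3. Calculate λ = −ln(negative droplets/total droplets) for every assay, using equal DNA input.
4. Measure λ_neighbor/λ_distant in both wild type and the marked strain. This is the deciding test. If the ratios are near 1, keep your existing reference for these growth conditions. Otherwise, report λ_cassette/λ_neighbor. In SS14, that switch removes most of the insert's excess.
5. Measure the native insertion site against the neighbor in replicate wild-type cultures, collected just like the marked strain, to set your single-copy range. If this ratio is clearly off, run those assays on a template with equal numbers of both targets. A persistent imbalance points to the assays, whereas a ratio of 1 points to the sample.
6. Look for extra copies if the cassette reproducibly exceeds that range. At any ratio, test for vector backbone and confirm the structure by whole-locus PCR or sequencing.

If the cassette falls within the range, backbone is absent and the locus is correct, keep the strain and start your imaging.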